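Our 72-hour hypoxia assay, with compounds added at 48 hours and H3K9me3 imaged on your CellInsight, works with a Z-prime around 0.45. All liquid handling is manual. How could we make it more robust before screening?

I'd target the 48-hour addition first, since reoxygenation reactivates H3K9 demethylases and can narrow your window. A Z-prime of 0.45 is already workable for a manual imaging assay, so small changes may be enough.

- Dose inside a hypoxia workstation using medium equilibrated overnight. Without one, handle one plate at a time with a short, fixed exposure to air.
- Add compounds as a 5x or 10x concentrate without aspirating, keeping DMSO matched and ideally at 0.1 to 0.2%.
- Fix immediately at 72 hours by adding formaldehyde directly to 4% final.
- Mix cells often while seeding and rest plates for 20 to 30 minutes at room temperature. Humidify the chamber and fill the outer wells with PBS.
- Use one antibody lot and fixed exposures. Take median nuclear intensity from at least 500 cells per well, and track cell count and DNA content to flag toxicity or arrest.

Validate on three separate days with interleaved high and low controls. Heat maps showing stripes point to pipetting, while edge gradients suggest evaporation or uneven gas exchange. If Z-prime holds around 0.4 to 0.5 without such patterns, screen in duplicate with at least eight wells of each control per plate, and confirm hits by dose response.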